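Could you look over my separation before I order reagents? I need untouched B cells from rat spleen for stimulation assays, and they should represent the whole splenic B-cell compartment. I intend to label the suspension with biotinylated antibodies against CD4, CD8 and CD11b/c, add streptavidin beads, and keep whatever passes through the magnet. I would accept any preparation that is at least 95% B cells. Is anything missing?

Take anti-CD4 out of the cocktail. It is safe for mouse B cells, but in rats it binds most marginal zone (MZ) B cells, almost half of them as strongly as it binds T cells. You could leave half or more of this large subset on the magnet, keeping mainly follicular cells and CD4-low MZ cells, and still meet your purity target.

Use anti-CD3 or anti-TCRαβ to capture T cells, and keep anti-CD11b/c for myeloid cells.

Before separating anything, try each depletion antibody on whole splenocytes. Inspect IgM-high, IgD-low MZ cells separately from IgD-high follicular cells, and reject any reagent that labels either.

Then count both subsets before and after the magnet. For each, divide the absolute number collected by the number loaded. If the MZ fraction recovered is much smaller than the follicular fraction, your preparation no longer represents the spleen.

The size of the loss is an estimate from staining rather than a measured depletion, so let these counts decide whether a preparation is acceptable.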